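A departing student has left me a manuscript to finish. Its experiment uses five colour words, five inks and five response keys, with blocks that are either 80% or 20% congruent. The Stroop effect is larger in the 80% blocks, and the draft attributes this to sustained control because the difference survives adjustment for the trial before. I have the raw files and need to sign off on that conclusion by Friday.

I should refit the model with a predictor for whether each word's last response is the one needed now. Seeing a word can revive that response several trials later, so surviving a one-trial adjustment does not establish control.

In our 80% blocks, the revived response fits 80% of congruent trials but only 5% of incongruent ones. In the other blocks it fits 20% of each. Retrieval alone therefore predicts an interaction three-quarters the size of the matching advantage.

I'll trace each word back within person and block before any cleaning, ignoring ink and distance, and assign +0.5 for a matching response and −0.5 otherwise. Then I'll remove first sightings and trials with an error now, just before or at that last sighting. Using those rows throughout, I'll compare the multilevel congruency-by-block estimate and its interval before and after adding the predictor.

Support from other groups is uneven, so I must check rather than assume. If the effect goes, the paper will say that the latest episode suffices. If some stays, both control and contingency learning remain possible.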